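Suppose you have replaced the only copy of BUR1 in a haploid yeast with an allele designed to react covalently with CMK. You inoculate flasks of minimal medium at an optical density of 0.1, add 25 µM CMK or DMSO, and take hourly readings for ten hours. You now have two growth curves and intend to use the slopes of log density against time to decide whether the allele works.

Start from d(ln N)/dt = r(t), where N is cell number. Let cells normally grow at rate r₀, and suppose CMK stops growth for a time τ before full recovery. Over a longer run of length T,

ln[N(T)/N(0)] = r₀(T − τ),

so the average rate relative to the control is 1 − τ/T.

Recovery in liquid can start within roughly one cell cycle. Taking τ as 1.5 hours gives 85% of normal growth in this idealized ten-hour run, despite complete initial inhibition.

A useful test must therefore lengthen τ or shorten T. Agar can extend τ to days, probably because sparse cells have enough drug around them to inactivate newly made kinase. Spot matched threefold dilutions of mutant and parent on 10 µM CMK and 0.1% DMSO plates, and incubate for two to three days at 30°C. Only the mutant on CMK should fail.

In liquid, shorten T by blotting Rpb1 linker phosphorylation at 15 minutes, or try lengthening τ by redosing every 20–30 minutes.

The mechanism is unproven and other labs' experience varies, so check your own window with blots through 90 minutes.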